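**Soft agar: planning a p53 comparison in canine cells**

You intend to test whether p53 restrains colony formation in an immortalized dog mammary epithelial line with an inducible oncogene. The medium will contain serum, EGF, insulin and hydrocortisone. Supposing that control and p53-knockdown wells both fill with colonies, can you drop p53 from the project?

**Possible cause.** The medium may conceal a difference. In p16-silenced human mammary epithelial cells expressing TERT, SV40 small T and ER-HRAS V12, continuous EGF, insulin and hydrocortisone allow many colonies despite intact p53, and knockdown adds little. Delaying all three for three days separates those lines, though it is not proven better side by side. For dog cells, that is a reason to check.

**Test.** Verify knockdown by Western blot. Split one washed batch of each line between two schedules, in triplicate on one day, so that batch and knockdown strength are matched. Supplement one set throughout. In the other, omit all three supplements from both layers and the overlay, then add them after three days. Keep 10% serum in the cell layer and induce the oncogene at plating in both sets. Refeed after a week and count at two weeks. If neither set shows a gap, check p53 function, knockdown, induction and viability.

**Decision.** Keep p53 in the project until this comparison is done, and adopt the delay if it reveals a gap that continuous feeding misses.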